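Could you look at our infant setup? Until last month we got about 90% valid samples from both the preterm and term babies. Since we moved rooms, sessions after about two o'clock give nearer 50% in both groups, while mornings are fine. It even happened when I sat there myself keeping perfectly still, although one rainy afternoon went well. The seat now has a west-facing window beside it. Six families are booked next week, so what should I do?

Afternoon sun through that west-facing window is almost certainly the cause. Sunlight contains plenty of infrared, which washes out the pupil and corneal reflections the tracker relies on. Your own test rules out infant movement, and the good mornings and rainy afternoon fit well. Keep all six bookings, and do the following before they come.

- Cover the window with something that blocks infrared. Kitchen foil on cardboard, fitted to the edges, is a cheap temporary fix. Ordinary curtains and some dark fabrics let infrared through, so test any blind before relying on it.

- If you cannot cover it fully, move the seat and tracker away and put an opaque partition between them and the window. Keep daylight off both the baby's face and the camera, including light bouncing off pale walls.

- Light the room with steady, moderate LED lighting, kept the same for every session. Avoid halogen and incandescent lamps, which also give off infrared.

- On the next sunny afternoon, at about three or four, record yourself with your eyes at infant height for two minutes each with the window uncovered, covered and uncovered again. Valid samples should rise to 90% or better with the cover and fall without it. If they only partly recover, look for light leaking around the edges and for stray reflections in the eye image, if your tracker shows one.

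If you do not get a sunny day for the test, or the cover is not enough, move the afternoon families to mornings or borrow the old room. Ask about nap times when you ring, since a tired baby can cost you as much data as the sun.

For the sessions already recorded, flag all afternoons since the move and apply the same trial-level quality criteria to both groups. Dropouts break up fixations and shorten measured looking times, so check whether preterm babies were more often seen after two, as that could create a false group difference.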